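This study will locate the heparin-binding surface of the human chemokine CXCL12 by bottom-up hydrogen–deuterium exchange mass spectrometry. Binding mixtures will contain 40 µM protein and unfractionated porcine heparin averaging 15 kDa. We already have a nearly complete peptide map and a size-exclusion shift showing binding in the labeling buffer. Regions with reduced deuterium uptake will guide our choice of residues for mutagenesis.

We will titrate from protein excess, because long chains bind several proteins, and even equimolar heparin can cause blanket protection and peptide loss. The deuterated pilot will compare five proteins per chain (0.12 mg/mL heparin), two per chain (0.30 mg/mL) and protein alone. Labeling will begin at 15 seconds, since localized protection may show only early.

We will adopt the least heparin giving reproducible, localized protection with good coverage. Global protection or missing peptides will prompt a reduction, and no change will prompt gradual increases. Because findings vary among laboratories, our pilot will decide the final ratio.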